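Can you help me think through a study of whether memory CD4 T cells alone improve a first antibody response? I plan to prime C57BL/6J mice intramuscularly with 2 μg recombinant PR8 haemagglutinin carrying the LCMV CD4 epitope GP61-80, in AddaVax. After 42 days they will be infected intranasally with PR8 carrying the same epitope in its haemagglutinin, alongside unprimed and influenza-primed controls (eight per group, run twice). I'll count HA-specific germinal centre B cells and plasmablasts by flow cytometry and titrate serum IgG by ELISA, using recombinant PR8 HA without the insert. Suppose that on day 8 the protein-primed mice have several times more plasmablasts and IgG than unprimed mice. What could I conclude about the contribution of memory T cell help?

I first need to check whether this priming leaves only T cell memory behind. The immunogen is whole PR8 haemagglutinin in an effective adjuvant, and the challenge virus carries the same protein. Two micrograms in AddaVax should readily induce HA-specific antibody, memory B cells and plasma cells by day 42. Detecting with insert-free HA excludes responses to the insert, but still captures responses to all the shared HA epitopes.

Could that explain a severalfold difference? It easily could, since memory B cells rapidly become plasmablasts, and day 8 serum will include IgG made before infection. Existing antibody may also neutralise the inoculum and change the antigen load. Even weak neutralisation would not rule out B cell memory, and the influenza-primed controls have it too.

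I could conclude that HA vaccination increases the day 8 response, but I could not assign any of that increase to memory T cell help, because I would be comparing a recall antibody response with a primary one. I would instead prime with GP61-80 on an unrelated carrier, or with LCMV, include a control lacking the epitope, and confirm that anti-HA IgG and HA-binding memory B cells are at naive levels before challenge. Transferring purified memory CD4 cells into naive mice would test sufficiency most directly.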